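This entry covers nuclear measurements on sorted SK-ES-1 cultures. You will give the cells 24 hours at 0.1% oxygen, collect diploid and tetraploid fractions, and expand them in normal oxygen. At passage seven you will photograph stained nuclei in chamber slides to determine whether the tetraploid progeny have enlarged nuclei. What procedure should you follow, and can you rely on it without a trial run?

1. Keep a parallel culture out of the hypoxia chamber. Exposed diploids of this line have normal nuclei when sorted, but after 6–10 passages their nuclei resemble those of the exposed tetraploids. Comparing these siblings therefore masks enlargement in both. Unexposed diploids do not shift.
2. Collect diploids and tetraploids from each culture, using a DNA stain together with a cell cycle reporter such as FUCCI. DNA content alone confuses diploid G2/M cells with tetraploid G1 cells.
3. Measure nuclear area in all four fractions against the parental line immediately, so that each has a baseline.
4. Keep passage numbers matched and repeat the measurement at passage seven. Use the unexposed diploids as the reference, confirming their stability.
5. Compare each fraction with its baseline to locate any change. If the exposed diploids have enlarged, measure their DNA content, because size does not establish ploidy.
6. Examine the unexposed tetraploids before crediting a difference to ploidy alone, because the exposed tetraploids also differ from your reference in oxygen history.

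You can adopt these steps without a pilot. Both the drift and the stability of unexposed diploids are known for this line and exposure, and the checks are built into the experiment.

What you cannot take on trust is any way of keeping exposed cells diploid. The cause of the enlargement is unknown, as is how early it starts. Using cells directly after sorting is the first thing to try, but they could change during a long assay, so verify their ploidy when you use them.

Make the decision at passage seven. With both diploid fractions unchanged, continue with the unexposed reference. With both changed, inspect your culture, sorting and imaging. With enlargement in the exposed diploids alone, retire them as a diploid control.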